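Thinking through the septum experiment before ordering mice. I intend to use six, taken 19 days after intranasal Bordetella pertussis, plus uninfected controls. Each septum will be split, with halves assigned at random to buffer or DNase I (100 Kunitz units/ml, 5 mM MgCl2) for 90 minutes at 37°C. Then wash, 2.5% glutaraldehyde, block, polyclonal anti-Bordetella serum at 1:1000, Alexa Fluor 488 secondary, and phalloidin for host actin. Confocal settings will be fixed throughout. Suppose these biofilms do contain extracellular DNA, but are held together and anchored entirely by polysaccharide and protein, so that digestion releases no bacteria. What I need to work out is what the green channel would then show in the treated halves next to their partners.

Green signal depends on antibody binding to bacterial antigens, so the question is whether digestion could remove staining while leaving the cells. A polyclonal antiserum recognises many surface proteins and lipooligosaccharide, none of which DNase I digests. Contaminating protease would have to destroy most of those targets within 90 minutes, which is unlikely with a purified enzyme. Removing DNA might instead improve antibody access slightly.

Glutaraldehyde at 2.5% produces green autofluorescence and can mask some epitopes, but both halves receive it. It could reduce contrast without creating a treatment difference, and the uninfected septa will show its level. Borohydride quenching would help. DNase I also binds actin, so phalloidin brightness is best kept out of any normalisation, but this does not remove bacterial antigen.

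Under the stated supposition, the treated halves should show essentially the same green microcolonies as their partners, with similar coverage and thickness and perhaps slightly brighter staining. Patchy colonisation will make individual pairs differ in either direction, but there should be no consistent loss across the six mice. A marked, consistent loss would therefore argue against the supposition and for a structural role of DNA, whereas unchanged staining would not mean that DNA was absent.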